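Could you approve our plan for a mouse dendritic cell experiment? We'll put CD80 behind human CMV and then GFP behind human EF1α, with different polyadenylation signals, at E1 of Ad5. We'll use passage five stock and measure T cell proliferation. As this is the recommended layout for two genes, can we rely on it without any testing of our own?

Most people would trust the layout and glance at GFP, but green cells don't prove that CD80 remains. With tandem human and simian CMV, ChAd63 can lose nearly all its upstream gene within three passages. Your design is the right first alternative for research, but its success with other genes doesn't guarantee yours.

Keep it, and digest purified passage five viral DNA beside the parental plasmid, using enzymes that release CD80. A weaker CD80 fragment with new bands means rearrangement. Start the proliferation assays once the patterns match.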